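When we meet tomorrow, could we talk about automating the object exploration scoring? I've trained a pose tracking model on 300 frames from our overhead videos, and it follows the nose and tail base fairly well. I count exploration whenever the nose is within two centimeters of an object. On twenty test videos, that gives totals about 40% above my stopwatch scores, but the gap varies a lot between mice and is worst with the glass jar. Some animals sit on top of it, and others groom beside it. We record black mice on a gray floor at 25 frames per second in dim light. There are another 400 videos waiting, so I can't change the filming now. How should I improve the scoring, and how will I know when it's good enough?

Yes, let's. Your rule is probably counting sitting and grooming as exploration, which you can fix without refilming. I'd try these in order:

- Add ears and body center to the model, and label about 200 more frames, emphasizing climbing, grooming and the jar, where reflections may mislead tracking.
- Require the head to point within about 45 degrees of the object, keeping the two centimeter limit from its edge.
- Exclude frames with the body center over the object.
- Drop low-confidence points, interpolate only gaps of a few frames, and require bouts of about five frames.

If grooming still gets through, train a behavior classifier such as SimBA, or review the flagged bouts by hand.

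Tune on your twenty videos, then freeze the settings and test on twenty fresh ones, scored blind by you and a colleague. It's good enough when it agrees with you about as well as you agree with each other. I'd aim for an intraclass correlation near 0.9, with no bias by object or treatment. Check the discrimination index as well as totals, because an error specific to the jar can create a false preference.

For tomorrow, bring a few of the worst clips with tracking overlaid. A misplaced nose means retraining, while a correctly placed one means the rule needs changing.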